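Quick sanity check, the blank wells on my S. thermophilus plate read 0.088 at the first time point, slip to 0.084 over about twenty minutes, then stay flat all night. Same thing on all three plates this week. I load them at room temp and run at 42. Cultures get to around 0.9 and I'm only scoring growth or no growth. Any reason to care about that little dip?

No, that dip doesn't matter. It's 0.004 against a growth signal of about 0.8, so it can't change your calls. The timing fits the plate warming to 42 °C, probably with a little lid condensation clearing, and blanks that stay flat all night are just what you want.

Subtract the average blank from after the first half hour, use a fixed cutoff such as 0.1 above that, and keep all three plates.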